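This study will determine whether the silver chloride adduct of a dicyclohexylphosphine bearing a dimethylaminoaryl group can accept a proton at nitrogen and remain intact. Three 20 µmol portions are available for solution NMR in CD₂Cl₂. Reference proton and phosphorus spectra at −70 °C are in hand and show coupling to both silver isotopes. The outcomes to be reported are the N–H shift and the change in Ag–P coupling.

Triflic acid or HBF₄ would be the conventional reagent, but the former can strip out silver as AgCl despite cooling, and the latter probably can too. We will therefore use HCl, expecting chloride coordination to retain the metal.

Each portion will receive 5.0 µL of 4 M HCl in dioxane at dry ice temperature. Acquisition will begin at −70 °C and continue at −60 and −50 °C. No sample will be rejected for broadness alone, and residual starting material will be integrated separately.

Success will require both an N–H correlation in the ¹H–¹⁵N HSQC and a new doublet in the proton-decoupled ³¹P spectrum. We anticipate a splitting roughly a quarter smaller than the reference value. A decoupled singlet accompanied by a P–H proton doublet will be scored as demetalation. Splitting size will not decide the matter, because P–H and Ag–P couplings can both approach 500 Hz.

Since these conditions derive from only one ligand, we will recool and remeasure to detect decay. The product will be reported provisionally as an ammonium dichloroargentate, with no inference about N–H···Ag bonding.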